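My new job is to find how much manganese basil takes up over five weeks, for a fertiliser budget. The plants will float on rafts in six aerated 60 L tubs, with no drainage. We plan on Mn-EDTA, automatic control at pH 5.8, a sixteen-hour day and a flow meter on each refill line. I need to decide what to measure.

Topping up could confuse the accounts, but the meters will tell me how much goes in.

What bothers me is how easy it would be to watch something vanish and name the loss after the process I care about. If there are two exits, the one I name gets credit for both. Binding assays have this trouble when certain enzymes are crowded on a sensor chip. They seem to hold their ligand too loosely, probably because they assemble and cut it, and the departing pieces are read as ordinary release.

My equivalent of that falling signal is falling dissolved manganese. Any exit besides the basil would inflate uptake, and I would budget for a demand that isn't there. In lettuce, the unrecovered share runs from zero to more than half, and chelation, pH 5.8 and good balances for other nutrients don't exclude a large gap. Precipitation or microbial oxidation might explain it. For basil I have only a suspicion, which a full budget should settle.

So I'll dry, weigh and analyse young leaves, mature leaves, stems and roots, then sum mass times concentration for uptake. I'll add the manganese still dissolved and divide by measured inputs. If most elements recover 90 to 110% and manganese falls short, I'll list the gap as unaccounted for, without assigning it to roots. Any tub lacking tissue data gets its depletion reported as an upper bound, with no discount borrowed from lettuce.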